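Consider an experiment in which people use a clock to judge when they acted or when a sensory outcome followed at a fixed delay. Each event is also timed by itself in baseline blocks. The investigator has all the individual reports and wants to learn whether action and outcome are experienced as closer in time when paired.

Question 1. Why would inward shifts from baseline leave this unresolved?

Answer. Occasional reports of the wrong event also shift both means inward, by roughly their probability times the delay.

Question 2. How can you model that possibility?

Answer. Fit each person's untrimmed trials with (1 − p) × requested-event density + p × other-event density. Fix both normal densities from baselines, offset the outcome by the delay, and estimate p by maximum likelihood.

Question 3. What would support perceptual binding?

Answer. A causal-inference model, which integrates apparently related signals, should beat both this mixture and the null (p = 0) by about 2.5 AIC units or more.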